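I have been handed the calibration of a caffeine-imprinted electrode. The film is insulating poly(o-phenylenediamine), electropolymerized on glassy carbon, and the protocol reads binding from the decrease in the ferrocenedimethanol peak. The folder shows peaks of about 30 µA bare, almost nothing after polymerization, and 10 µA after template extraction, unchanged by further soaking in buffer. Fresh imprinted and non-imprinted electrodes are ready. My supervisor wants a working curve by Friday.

Is there any reason to change the probe first? Ferrocenedimethanol fails when extraction leaves a film so thin and porous that the probe reacts almost as it would on bare carbon. Rebinding then has little effect, even though the unextracted film blocked everything. With a thin anionic film behaving that way, I would turn to ferricyanide.

Here, though, the extracted peak is only a third of the bare one. Extraction has opened the film, and the film plainly still limits this probe. I will keep ferrocenedimethanol and calibrate as written.

For each standard I will take a fresh electrode, record its extracted peak as I₀, and rinse with a set volume of water. I will then incubate in stirred caffeine solution without probe until the response plateaus, rinse the same way and record I. I will plot (I₀ − I)/I₀ against log concentration, beginning with 10–1000 nM and shifting the range if needed.

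The non-imprinted electrodes get the same series, so I can see how much response is nonspecific. Blank incubations and a spiked sample will complete Friday's report.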